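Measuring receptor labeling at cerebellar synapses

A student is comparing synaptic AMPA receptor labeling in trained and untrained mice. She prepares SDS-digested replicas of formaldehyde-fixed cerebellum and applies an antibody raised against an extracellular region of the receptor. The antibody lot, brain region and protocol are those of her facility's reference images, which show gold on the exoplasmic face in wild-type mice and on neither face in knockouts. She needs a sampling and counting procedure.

Select synapses on the exoplasmic face (E-face) by their clusters of intramembrane particles, regardless of how much gold they carry. Choosing them by their gold would omit weakly labeled synapses and inflate the density.

The choice of face needs its own investigation when it rests only on the immunogen. The Kv4.2 antibody K57/1, for example, was raised against an extracellular loop but labels the protoplasmic face in fixed rodent brain. In this case, the reference images already show specific E-face labeling with the same antibody and preparation. The conventional choice is sound, and no further pilot is needed.

With the group identities concealed, outline each postsynaptic cluster and measure its area. Count the associated gold using one boundary rule throughout, and divide the count by the area. Subtract background measured on identically processed knockout replicas. Label material from both groups together to limit batch effects. Finally, average the synapses within each mouse and compare the groups with animals as the replicates.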